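Have you ever wondered what leaves with the things you throw away? Soil chemists who wash salt from a density-separated mineral fraction also wash out organic carbon. Different soils lose different amounts, so even the comparison between them shifts.

People growing adrenal tumour cells in gel domes can lose their target by leaving it behind. The organoids form outside the gel, and collecting the dome alone makes a productive well look barren. In each case, the handling decides what gets counted.

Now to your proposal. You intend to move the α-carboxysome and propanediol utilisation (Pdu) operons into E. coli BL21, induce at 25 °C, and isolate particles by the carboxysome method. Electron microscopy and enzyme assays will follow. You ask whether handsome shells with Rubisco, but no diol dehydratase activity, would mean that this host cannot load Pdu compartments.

You would be judging the cell by one recovered fraction, too. Your spins are the soil washes, your gradient band is the dome, and loaded Pdu compartments may never reach it. You could reject a perfectly good host. In Salmonella, each compartment's method recovers only its own enzyme activity. For BL21 that remains a suspicion, and since the cause is unknown, I can't point to a wash you should omit.

Please don't count on similar particles purifying together. Split the culture before lysis, keep your carboxysome method intact, and run the standard Pdu method alongside it, with its 500 mM KCl wash buffer and gentle detergent lysis. Send single-operon strains through both to test selectivity. Then assay both enzymes in each preparation, checking lysate and discards if dehydratase still fails to appear.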